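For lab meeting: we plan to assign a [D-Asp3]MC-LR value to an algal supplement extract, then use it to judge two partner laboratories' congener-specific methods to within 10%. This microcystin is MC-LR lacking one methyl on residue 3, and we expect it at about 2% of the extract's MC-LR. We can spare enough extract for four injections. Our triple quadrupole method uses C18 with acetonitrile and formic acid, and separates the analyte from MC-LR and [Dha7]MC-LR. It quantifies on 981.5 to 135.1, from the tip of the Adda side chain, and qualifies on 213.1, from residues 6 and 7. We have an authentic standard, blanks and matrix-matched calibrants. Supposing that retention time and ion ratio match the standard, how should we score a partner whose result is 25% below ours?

If the partner is right, our value is a third too high. With the analyte at 2% of MC-LR, that excess is only about 0.5% of the main toxin. I need to know whether something that scarce could hide in our peak.

Matrix effects seem an unlikely explanation, given matched calibrants. MC-LR itself is fourteen mass units heavier and chromatographically separated, so neither its isotopes nor its source fragments should contribute. The Dha7 variant is separated too, and its qualifier would shift to 199. A variant lacking the Adda methoxy methyl would largely lose the 135 ion, so it would not inflate the quantifier much.

But what do our ions actually establish? They show an intact Adda tip and the usual mass for residues 6 and 7. Neither contains residue 3. MC-LR with glycine replacing alanine at position 1, or valine replacing leucine at position 2, would have the same precursor and both fragments, probably in nearly the same ratio. I know that microcystin synthetases tolerate substitutions, so side products at half a percent are plausible. Whether one coelutes here is unknown, but matching retention time and ion ratio cannot exclude it. A partner with better separation would then read low precisely because their method is more specific.

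Repeating our method four times would only measure that bias more precisely, and spiking in standard would leave it untouched. I need evidence about residue 3 itself. The fragment containing residues 3 and 4 should appear near 272 for Asp-Arg and 286 for methyl-Asp-Arg. These will be weaker than 135, so I would tune them on the standard and MC-LR before spending extract.

I would add those transitions to all four injections, running two on our column and two with different selectivity, such as a phenyl phase with methanol. If the 272-based values agree with the 135-based values on both, well within 10%, I would be reasonably confident in failing the partner. Until then, I would leave their result unscored, because the error could well be ours.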